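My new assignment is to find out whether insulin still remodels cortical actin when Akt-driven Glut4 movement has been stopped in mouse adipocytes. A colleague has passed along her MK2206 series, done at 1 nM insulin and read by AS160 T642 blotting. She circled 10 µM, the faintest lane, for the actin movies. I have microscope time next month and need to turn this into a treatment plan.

If actin stops moving at 10 µM, I won't know whether excess drug caused it. Glut4 translocation can be fully blocked with considerable phospho-T642 left, so the faintest lane is probably an overdose.

Before filming, I'll titrate against surface HA-Glut4-GFP. That means two serum-free hours, 60 minutes in vehicle or half-log doses spanning 0.01–10 µM, and 30 minutes with or without 1 nM insulin. I need background-corrected HA/GFP from about 50 intact, HA-stained cells per condition in three independent runs. My dose is the lowest at which insulin's increment over drug alone is at most 10% of its increment in vehicle, probably near 1 µM.

Next, MK2206-resistant Akt2-W80A at endogenous-like levels must restore translocation at that dose without altering untreated responses. Its resistance is only assured up to 1 µM. I'll film those cells too.

Experience elsewhere is inconsistent, which is another reason to test our cells first. And if actin still remodels, I can't call that Akt-independent without titrating it separately, because some Akt signaling may survive.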